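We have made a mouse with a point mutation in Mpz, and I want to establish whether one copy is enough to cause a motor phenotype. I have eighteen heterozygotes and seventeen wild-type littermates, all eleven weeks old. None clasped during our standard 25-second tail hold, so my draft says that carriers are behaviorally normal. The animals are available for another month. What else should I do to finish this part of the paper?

Hindlimb closure in mildly neuropathic mice can take several minutes to emerge. They may remain spread through the first minute or two and then narrow gradually, while wild types usually hold their spread for six. For now, your draft can claim only "no clasping within 25 seconds".

Once your animal protocol allows it, video every mouse from the belly side during one continuous six-minute suspension from a fixed support, releasing any that become distressed. Score blind, with rules chosen beforehand. One workable, though unvalidated, option is to take the angle from one heel through the tail base to the other every ten seconds, ignoring twists and climbs.

Give each mouse a mean for 1–2 minutes and another for 4–5 minutes. The genotype comparison at 4–5 minutes is your main result, and late minus early shows progression. Let your wild types define normal, and view each minute separately, because these windows were established in only one model and age.

Follow up with rotarod and nerve conduction either way. Narrowing has other causes, and sustained spread does not rule out neuropathy or later onset.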